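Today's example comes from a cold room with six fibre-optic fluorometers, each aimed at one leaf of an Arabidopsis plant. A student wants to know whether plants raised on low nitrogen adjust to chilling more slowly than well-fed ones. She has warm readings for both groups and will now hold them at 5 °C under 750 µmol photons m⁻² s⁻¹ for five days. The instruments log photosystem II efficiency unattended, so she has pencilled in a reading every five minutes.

I would have her change that to sixty minutes. To get ΦPSII = (Fm′ − F′)/Fm′, the instrument fires a saturating pulse, and her fibre delivers every pulse to the same patch of leaf. The extra photons look trivial. Yet in cold, bright light, measuring more often than hourly can substantially inhibit the tissue, perhaps because each pulse floods the electron carriers while carbon fixation and repair are slow. She would see efficiency fall and blame the chilling.

So she should take Fv/Fm once before dawn and ΦPSII hourly in the light. If she wants to see how much quenching relaxes quickly, she can follow each reading with two minutes of darkness and one more pulse. Longer darkness may itself stress the plants.

Now, the hourly limit rests on thin evidence, and we don't know the exact threshold. She should therefore keep companions from both nitrogen treatments that are measured only before dawn, comparing Fv/Fm daily and ΦPSII once at the end. If her monitored leaves do worse, she lengthens the interval.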